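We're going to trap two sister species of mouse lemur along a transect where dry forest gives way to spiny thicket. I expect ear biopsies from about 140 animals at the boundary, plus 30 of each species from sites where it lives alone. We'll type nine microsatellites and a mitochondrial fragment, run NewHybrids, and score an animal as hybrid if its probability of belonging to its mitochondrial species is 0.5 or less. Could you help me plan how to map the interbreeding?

Nine loci with a 0.5 cutoff is the part that needs attention. In sister mouse lemurs, that combination can label roughly a tenth of pure animals as hybrids. You could map a dozen or so along your boundary where genome-wide SNPs would show none.

Before drawing the map, measure how often your panel does this.

1. From the single-species sites, simulate pure, F1, F2 and backcross genotypes, for example with the R package hybriddetective.
2. Analyze them with your planned settings. Record the fraction of pure genotypes called hybrid and the fraction of hybrids detected.
3. Run the boundary animals several times, changing which other animals are included. Most calls can disappear with such a change, so track each individual.

Accept interbreeding if false calls are rare, simulated hybrids are recovered, and the boundary rate stays far above the false rate across those runs. Otherwise, try a stricter cutoff and genotype the suspects, with pure references of both species, at thousands of SNPs, which separates pure animals from recent hybrids. Save DNA from every biopsy, and mark the animals as putative hybrids until one of those routes supports them.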